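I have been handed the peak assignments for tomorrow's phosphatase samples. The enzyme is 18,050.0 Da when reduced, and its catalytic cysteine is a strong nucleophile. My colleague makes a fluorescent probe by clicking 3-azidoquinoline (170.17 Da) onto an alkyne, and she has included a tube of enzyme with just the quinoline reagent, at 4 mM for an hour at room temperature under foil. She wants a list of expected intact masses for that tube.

My first instinct is to write down only 18,050.0, since nothing can click. But this is a heteroaryl azide at millimolar concentration beside a reactive thiol, and an hour can be enough for direct attack.

That would release nitrogen and leave a sulfenamide. I get 170.17 − 28.01 = +142.16 Da, so I will list 18,192.2 Da and leave out addition of the whole reagent. I also need sulfur loss, at −32.06 Da or 18,017.9 Da, which means opening the window downward. I must not confuse that with dehydroalanine at 18,015.9 Da.

I cannot say which peak will be tallest. I am extrapolating from one exceptional cysteine and a different azide, so I will ask for a time course at 4 mM, plus vehicle and thiol-capped tubes that should lack both products.

The lighter species might be adduct breaking up in the instrument. If gentler ionization trades it for adduct, I should count both as modified enzyme.

I will also suggest 3-aminoquinoline as her control, since her finished probe no longer contains an azide.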